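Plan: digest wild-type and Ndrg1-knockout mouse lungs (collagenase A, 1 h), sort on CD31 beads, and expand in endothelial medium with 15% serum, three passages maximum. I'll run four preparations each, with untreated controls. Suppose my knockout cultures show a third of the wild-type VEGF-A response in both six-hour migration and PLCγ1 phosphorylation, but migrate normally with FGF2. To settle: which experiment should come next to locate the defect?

The obvious reading is that Ndrg1 loss weakens VEGF-A signalling somewhere between the receptor and PLCγ1. Normal migration with FGF2 means the cells can still attach, polarise and crawl, and six hours is too short for growth differences to produce a threefold gap.

What could undo this is the makeup of the cultures. Fibroblasts can survive a CD31 sort and expand in 15% serum, and they respond to FGF2 but poorly to VEGF-A. To explain the result, however, the knockout cultures would need roughly a third of the wild-type endothelial fraction, consistently across four independent preparations handled alike. At least two thirds of their cells would then be something else, which should be conspicuous as spindle-shaped overgrowth at routine passaging. Modest contamination in both genotypes would not create this gap, and the receptor blots I need anyway would expose dilution on that scale.

The useful split is therefore between receptor activation and coupling to PLCγ1. I'll serum-starve matched passages, add VEGF-A for 0, 2, 5, 10 and 30 minutes, and blot for VEGFR2 phosphorylated at Tyr1173 (Tyr1175 in humans), total VEGFR2, PLCγ1 phosphorylated at Tyr783 and total PLCγ1, with VE-cadherin as the endothelial reference. Surface biotinylation of unstimulated cells will show how much receptor is available.

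Less total or surface VEGFR2 would point to expression, stability or trafficking. Normal surface receptor with weak phosphorylation would point to receptor activation or faster dephosphorylation. Normal receptor phosphorylation with weak phosphorylation of a normal amount of PLCγ1 would place the defect at recruitment or activation of PLCγ1, which I would follow up by co-immunoprecipitation.

The reading of a VEGF-selective defect at or above PLCγ1 holds, and the VEGFR2 phosphorylation time course comes next.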